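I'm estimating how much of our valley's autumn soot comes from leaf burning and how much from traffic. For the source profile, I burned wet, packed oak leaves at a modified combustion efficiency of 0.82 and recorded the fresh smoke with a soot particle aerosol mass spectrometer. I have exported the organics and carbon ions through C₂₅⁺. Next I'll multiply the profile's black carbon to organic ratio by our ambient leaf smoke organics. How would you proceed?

Rebuild the profile with only C₁⁺–C₄⁺ as black carbon, or you could blame leaves for about tenfold too much soot. The laser probably chars organics in smoldering smoke, producing larger clusters and especially C₅⁺, so even a five-ion sum is unsafe.

Divide the four ions' nitrate-equivalent total by collection efficiency and by a relative ionization efficiency derived from those ions. Then normalize to organics from the same laser-on intervals. This approach is only lightly validated, so confirm the ratio with thermal-optical carbon measurements on a repeat burn before apportioning anything.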